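At a glance, tripling a two-photon microscope's power should bleach the DNA stain DAPI 27 times faster, as the cubic rule for other dyes implies. For fixed DAPI near 590 nm, expect ninefold at most. The reason is unknown, but the pattern is general: borrowed rules make newcomers resemble their source.

**Exercise**

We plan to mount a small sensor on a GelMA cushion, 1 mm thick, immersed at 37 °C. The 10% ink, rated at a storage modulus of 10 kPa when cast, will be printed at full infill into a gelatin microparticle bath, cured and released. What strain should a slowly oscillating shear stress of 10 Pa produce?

**Solution**

Cast gel corresponds to the other dyes, and the cushion to DAPI. Strain is approximately stress divided by modulus, so the cast rating gives 0.1%, or 0.3% after a modest allowance for dilution and porosity. Both understate the movement. Unlike the dye rule, this borrowing is optimistic.

Bath-printed GelMA can be over sixteen times softer than cast, even at full infill, probably because melted particles leave pores. Divide by 15–20 to get roughly 0.6 kPa, and expect strain of about 1.5–2%, possibly more. Label this an order-of-magnitude estimate. Before fixing the sensor's clearance, measure released prints from three batches at the working temperature and frequency.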